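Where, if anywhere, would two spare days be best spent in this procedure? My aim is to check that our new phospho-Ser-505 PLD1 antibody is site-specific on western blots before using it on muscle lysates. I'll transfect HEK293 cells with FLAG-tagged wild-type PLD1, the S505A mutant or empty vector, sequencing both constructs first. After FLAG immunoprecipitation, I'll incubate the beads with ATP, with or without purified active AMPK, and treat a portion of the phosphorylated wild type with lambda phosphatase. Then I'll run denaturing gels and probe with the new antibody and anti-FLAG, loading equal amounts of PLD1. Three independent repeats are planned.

The transfected cells have their own kinases, so wild-type PLD1 may arrive on the beads already phosphorylated at Ser-505. Kinases that co-purify could add more once ATP is supplied. Would that spoil the comparison? It might narrow the difference made by AMPK, but the phosphatase-treated portion provides a dephosphorylated reference regardless.

Purified AMPK may also phosphorylate other residues on PLD1, and an antibody with a general liking for phosphorylated AMPK motifs could bind them. The S505A mutant receives the same kinase, however, so that binding would show up in its lane. Conversely, the alanine substitution could abolish binding simply by altering the epitope, whether or not phosphate matters. Phosphatase-treated wild type answers that, because it keeps the serine and loses the phosphate.

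What else do the beads and enzymes bring to the gel? Antibody heavy and light chains run near 50 and 25 kDa, and the AMPK subunits and lambda phosphatase also run well below PLD1 at roughly 120 kDa. Anything else that sticks to the beads should appear with empty vector. If protease contamination in the phosphatase removed the band, the FLAG signal would fall too, so degradation would not pass for dephosphorylation.

Could the tag or the immunoprecipitation distort the protein? Altered folding might reduce kinase access, but that would give a visibly weak positive lane rather than false evidence of specificity. The denaturing gel largely removes conformation from antibody recognition, while sequencing and matched PLD1 loading exclude a wrong construct or an underloaded mutant.

Enriched PLD1 cannot show which other proteins the antibody will recognize in muscle. That belongs to the later lysate work, though, and does not affect whether it distinguishes this phosphorylated site on PLD1.

I would spend the two days nowhere in this procedure and run the three repeats as planned. A wild-type band that disappears with both S505A and phosphatase, at comparable FLAG signal, will support the site specificity you want to establish.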